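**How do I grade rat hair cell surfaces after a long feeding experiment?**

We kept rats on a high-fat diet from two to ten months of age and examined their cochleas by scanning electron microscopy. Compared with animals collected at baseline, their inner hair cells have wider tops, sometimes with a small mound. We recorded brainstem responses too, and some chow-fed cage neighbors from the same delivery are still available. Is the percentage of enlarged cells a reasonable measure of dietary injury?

**Best answer:** Examine those chow-fed rats first, because your present comparison changes diet and age together.

An adult hair cell surface need not stay constant. In wild-type FVB/NJ mice, inner hair cell cuticular plates can enlarge and gain a small knob by about four months while hearing remains good. From above, this can resemble pathological swelling. The observation rests on one mouse colony, so you cannot assume that rats do the same. Your controls will tell you.

1. Collect chow-fed rats of the same strain at ten months, after testing their hearing. Match preparation, cochlear position and viewing angle. Comparing them with baseline reveals changes with age, while comparing them with treated rats tests the diet.

2. Build the grading rules from these older controls, treating apical area and mounds as separate measurements. A rule that condemns many untreated cells is probably picking up age. If the controls still look like baseline, your original standard holds.

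3. Where mounds remain ambiguous, cut radial sections from both groups for transmission electron microscopy. In the mice, a normally enlarged plate keeps a continuous, evenly dense matrix. Breaks, or a plate shifted to the cell margin with the apex bulging into the scala media, point to pathology. Confirm the normal interior in your rats.

4. Cross-check with confocal staining. Look for even actin and spectrin, apart from the former kinocilium site, encircled by microtubules. Microtubules occupying central holes suggest remodeling. This sign comes from mice no older than two months, so it too needs validating in your controls.

5. Calculate affected cells divided by cells examined for each rat, keeping plate abnormalities apart from fused or disordered bundles. Graph each against response amplitude loss at the frequency for that location. Preserved responses cannot show that plate shape is unchanged.

Only abnormalities beyond those in the ten-month controls should be credited to the diet.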